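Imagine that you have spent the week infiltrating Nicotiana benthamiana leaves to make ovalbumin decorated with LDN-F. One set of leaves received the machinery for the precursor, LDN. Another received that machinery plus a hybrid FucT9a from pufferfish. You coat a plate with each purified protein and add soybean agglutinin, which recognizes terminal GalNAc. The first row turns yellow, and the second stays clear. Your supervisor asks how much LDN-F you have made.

You cannot say yet. A clear well could mean that GalNAc is hidden by fucose, or that GalNAc is not there. With this enzyme, expect both: some LDN-F and a good deal of fucosylated terminal GlcNAc. Had you used schistosome FucTD or FucTE, the signal would also have dropped, but most glycans should carry LDN-F. We know this only roughly, for one carrier in one plant, which is why you measure your own.

Begin with an anti-LDN-F blot of both proteins. Weak staining hints at side products, although no band gives a proportion. Next, cut off the glycans with PNGase A and attach anthranilic acid. Record negative-mode spectra before and after adding β-N-acetylglucosaminidase with β-N-acetylhexosaminidase, which should strip your control's antennae entirely.

Both fucosylated products remain, so weigh them. With xylose and fucose on the core, single LDN-F appears at 1860. Take away GalNAc and you get 1657. Divide each peak by the total glycan signal after digestion, check against the blot, and bring your supervisor both numbers.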